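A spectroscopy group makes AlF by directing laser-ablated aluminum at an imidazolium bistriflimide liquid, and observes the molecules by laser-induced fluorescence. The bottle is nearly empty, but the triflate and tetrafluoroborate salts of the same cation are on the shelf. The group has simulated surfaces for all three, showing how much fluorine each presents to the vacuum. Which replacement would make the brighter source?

To give a signal, aluminum must reach fluorine, remove it and escape as AlF. Yield is therefore roughly access × reaction probability × survival. Surface simulations address only access, and ignore penetration. The other factors depend on the anion, so they do not cancel between salts, even those sharing CF₃ groups.

Capture all three with a measured ratio: expected signal = r × bistriflimide signal. Start with r = 0.07–0.10 for triflate and 0.9–1.3 for tetrafluoroborate. Choose tetrafluoroborate, despite its less exposed fluorine. These ranges rest on limited evidence, so confirm against your remaining bistriflimide at identical fluence.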